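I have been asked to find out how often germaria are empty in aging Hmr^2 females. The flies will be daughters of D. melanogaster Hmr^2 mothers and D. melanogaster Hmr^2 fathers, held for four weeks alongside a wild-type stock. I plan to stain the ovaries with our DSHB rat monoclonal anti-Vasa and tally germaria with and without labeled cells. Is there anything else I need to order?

This monoclonal recognizes melanogaster Vasa but not simulans Vasa. That matters when Hmr^2 mothers are crossed to simulans fathers, because it misses the hybrid daughters' germ cells from the germarium through stage 3. For those ovaries I would need an antibody validated against both species before calling anything empty. My females have two melanogaster parents, though, and the monoclonal is appropriate for pure melanogaster ovaries. I have nothing extra to order. I will stain both stocks as planned and score germaria without Vasa-positive cells as empty.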